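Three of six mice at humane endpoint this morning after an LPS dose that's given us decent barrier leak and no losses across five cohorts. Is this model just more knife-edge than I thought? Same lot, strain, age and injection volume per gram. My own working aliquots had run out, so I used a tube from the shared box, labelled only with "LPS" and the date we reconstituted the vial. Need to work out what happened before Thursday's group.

My bet is that the shared tube held concentrated stock and you diluted or injected it as though it were your working solution. LPS does have a steep dose response, but five cohorts without losses point to the one thing you changed, and a tube bearing the reconstitution date could easily be the original stock.

- Ask whoever made the tube, and check the reconstitution record for that date. Divide that concentration by your usual working concentration to get the possible overdose. Comparing tube type and fill volume with known stocks may also help.
- Quarantine the tube and its siblings. If records don't settle it, run serial dilutions in an LAL or recombinant factor C assay beside a known preparation of the same lot. You'll need very large dilutions, but a five- or tenfold difference should be clear.
- If the concentration matches, consider handling. Dilute LPS can lose activity through adsorption and repeated thawing, so your old aliquots may have delivered less than their nominal dose.
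- If the losses all came from one cage, check for a flooded bottle, lack of water or a cold rack position.

Check the three survivors more often now, give warmth, fluids and wet food as your protocol allows, and tell the vet about the possible overdose. Record this cohort as having an unverified dose and keep it out of your pooled data.

For Thursday, reconstitute a fresh vial, ideally from the same lot, vortex thoroughly and make single-use aliquots labelled with concentration, date and initials. If you confirm a stock mix-up, keep your established dose and add evening and overnight checks. If it remains unexplained, postpone the full group and try the fresh preparation in two or three mice first, starting at about half the usual dose.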